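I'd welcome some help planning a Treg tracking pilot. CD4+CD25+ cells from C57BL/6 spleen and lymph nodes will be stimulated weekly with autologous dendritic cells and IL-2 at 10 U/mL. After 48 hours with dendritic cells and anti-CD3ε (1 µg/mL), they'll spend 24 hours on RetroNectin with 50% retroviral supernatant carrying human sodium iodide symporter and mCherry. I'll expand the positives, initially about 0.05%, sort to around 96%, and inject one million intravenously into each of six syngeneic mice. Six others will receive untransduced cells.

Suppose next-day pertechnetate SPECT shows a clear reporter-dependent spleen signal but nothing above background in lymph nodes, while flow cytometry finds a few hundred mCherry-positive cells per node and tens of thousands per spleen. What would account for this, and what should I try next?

The Tregs are reaching the lymph nodes, but in numbers below your SPECT detection limit. Next, measure that limit, and use flow cytometry as your node readout in the meantime.

Each node holds roughly a hundredth as many reporter cells as the spleen. A few hundred cells take up very little pertechnetate, and because a node is near the scanner's resolution, that signal is blurred into the surrounding background. Cervical nodes also sit beside the bright salivary glands and thyroid. The spleen signal shows that the reporter works in vivo.

Could transduction and expansion have changed the Tregs enough to explain this? Scattered insertions are unlikely to shift the whole population, although prolonged culture can lower CD62L and reduce node entry. However, flow has counted the very cells you are imaging, and a few hundred would be invisible whatever their phenotype or suppressive ability, so the explanation stands.

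Image a dilution series of tracer-loaded reporter cells, from about a hundred to a hundred thousand, in node-sized volumes with realistic background activity. Also gamma-count pooled excised nodes against those from your untransduced-cell recipients, which is more sensitive than imaging. If you need visible nodes, use the dilution series to judge how much more accumulation is required, then try a larger cell dose or later imaging of a node draining an inflamed site. A modestly longer scan is unlikely to close the gap.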